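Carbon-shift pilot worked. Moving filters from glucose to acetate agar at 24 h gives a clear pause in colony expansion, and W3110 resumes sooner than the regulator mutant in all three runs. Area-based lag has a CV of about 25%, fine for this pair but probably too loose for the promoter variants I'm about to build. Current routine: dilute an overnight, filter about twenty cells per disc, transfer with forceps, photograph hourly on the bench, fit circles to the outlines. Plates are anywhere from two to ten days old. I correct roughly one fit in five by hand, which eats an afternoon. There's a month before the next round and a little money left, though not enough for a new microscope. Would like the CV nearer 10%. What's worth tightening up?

Settle the strain background before building the variants. Motile E. coli can move on filters even over 1.5% agar, making colonies lopsided and variable, which could explain your bad fits. If isolated colonies look asymmetric, delete fliC in your current pair and compare on your filters. If outlines become rounder and the lag difference holds, build every variant in the ΔfliC parent and use it as your W3110 control, unless flagella matter to your question.

Meanwhile, standardise the plates and spend the money on automated imaging at constant temperature. Plates aged two to ten days differ in moisture, and hourly trips to the bench cool the colonies while sampling lag only coarsely.

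Pour a fixed volume, say 25 mL, on a level surface, dry for a fixed time, and use plates at one age. Prewarm the acetate plates, and rest each filter on warm carbon-free agar for five minutes on the way to reduce glucose carryover. Start from exponential cultures at a set density so that colonies are more alike at transfer.

Put a camera with an interval timer inside the incubator, with diffuse lighting and locked focus and exposure, and shoot every 10 minutes. Keeping the lid slightly warmer than the agar prevents fogging.

Replace circle fitting with thresholded pixel area in Fiji, which should remove most hand corrections. Exclude close neighbours by a fixed rule, and define lag as the time when the extrapolated regrowth line crosses the paused area.

Before starting, split your existing variation into colony, filter and run components. If runs dominate, express lag relative to W3110 in each run. Then rehearse three times with your chosen pair. If the CV stays above 10%, add filters, since averaging four halves the error from filter-to-filter scatter.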